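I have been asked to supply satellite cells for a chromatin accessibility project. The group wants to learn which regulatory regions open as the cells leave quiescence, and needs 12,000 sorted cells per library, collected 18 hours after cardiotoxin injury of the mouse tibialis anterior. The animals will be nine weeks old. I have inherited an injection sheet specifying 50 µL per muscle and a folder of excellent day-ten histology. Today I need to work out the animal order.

Before ordering, I need to reduce that volume. Cardiotoxin, like barium chloride, costs satellite cells as well as fibres, and a large injection both kills more of them and delays division. My libraries would describe a small, lagging remnant. The day-ten histology cannot reassure me, because proliferation has largely caught up by day four. Severe freezing would be no escape, as it removes nearly all the cells.

My plan is as follows.

1. I will use 10 µL per muscle throughout, at our usual concentration, with anaesthesia and analgesia. This is the decision that matters most.
2. I will deliver it from a microsyringe with a 30-gauge needle, withdrawing along the muscle's length over about ten seconds and pausing before I exit. That technique is simply convention.
3. I will pilot at 18 and 48 hours with uninjured controls. Cells per injured muscle divided by cells per uninjured muscle gives my remaining fraction.
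4. I will divide the cells needed by a cautious yield. Borrowing the barium chloride planning figure, 12,000 divided by 1,800 rounds up to seven muscles per library. My own pilot yield will replace that figure.
5. I will stain sections for Pax7 to distinguish real loss from poor extraction. About a third to a half remaining is my rough guide, and far fewer means I should review delivery.
6. I will inspect several levels for spared patches, whose quiescent cells would dilute the activation signal. If I find any, I will correct needle placement before adding volume.
7. I will check Ki67, expecting around a fifth of satellite cells to be positive this early. It shows cycling, without proving that a cell has divided.

I will send absolute counts with all percentages, since the libraries represent only survivors. These expectations rest on limited work in young mice, and 10 µL may not be the best possible dose, so the main order waits for my pilot.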